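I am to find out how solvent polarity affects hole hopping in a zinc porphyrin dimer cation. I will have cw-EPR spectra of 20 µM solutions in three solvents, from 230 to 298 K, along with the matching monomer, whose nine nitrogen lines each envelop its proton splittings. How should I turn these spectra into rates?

Electron transfer between separate molecules is the obvious worry, but at 20 µM even diffusion-limited encounters are too rare to rival megahertz hopping.

What bothers me more is that I would naturally borrow the monomer's line width and lock it. When an uncertain input is locked, whatever remains adjustable has to pay for its error. Cell lineage analysis offers a warning: freezing a roughly clustered family tree and refitting its dates can inflate the growth rate, possibly because misplaced cells force divisions to be crowded early.

My frozen tree would be that width. It contains proton couplings, which hopping averages, narrowing their contribution by up to √2. My simulations would be too broad, so theory suggests poor fits or inflated rates, with no guarantee of equal errors across solvents.

I mustn't be reassured if halved nitrogen couplings and unchanged widths fit at room temperature. That proves neither negligible protons nor fast-limit exchange, since proton narrowing and hopping broadening probably cancel, and nitrogen-only exchange simulations can still fail. I'll measure the hidden couplings by frozen-solution ¹H ENDOR, confirm that monomer and dimer match, and exchange the largest isotropic proton couplings alongside nitrogen. For each solvent and temperature, I'll refit the monomer's residual width with those protons included and negligible exchange. Then I'll hold that width and fit only the dimer's rate.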